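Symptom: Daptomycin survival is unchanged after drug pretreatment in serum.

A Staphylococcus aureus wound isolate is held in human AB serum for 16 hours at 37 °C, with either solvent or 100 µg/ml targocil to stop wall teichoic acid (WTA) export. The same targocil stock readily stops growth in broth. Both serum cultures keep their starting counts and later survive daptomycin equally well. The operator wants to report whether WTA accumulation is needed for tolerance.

Measure the WTA in the treated cells, alongside cells given inhibitors of a different step, before reporting anything. Targocil can leave D-alanylated WTA above broth levels in serum even at 128 µg/ml. The cause is unknown, and a stock that works in broth offers no assurance. You may have compared two cultures that both accumulated WTA.

1. Set up separate serum cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, present for all 16 hours. Both inhibit the first enzyme, TarO, and can prevent the rise. Require them to agree, since tunicamycin can also inhibit peptidoglycan synthesis. Keep targocil for comparison.

2. Include exponential broth cells and a serum-only control. Use a single serum batch.

3. Plate before and after incubation to confirm that each dose is sublethal. Steady counts do not demonstrate drug activity, because untreated cells do not multiply either.

4. Extract WTA from equal cell numbers. Quantify it by native polyacrylamide electrophoresis with alcian blue staining, and measure D-alanine enzymatically in the same extracts. Expect serum alone to roughly double the polymer and triple its D-alanine.

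5. Calculate (inhibitor − broth)/(serum − broth) for each readout. Near zero means the rise was blocked, and near one means it continued unchecked. Adjust the dose or replace the drug until both readouts are near zero.

6. Repeat the daptomycin challenge with every group in serum, including the broth cells, so that protein binding matches.

7. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation, since its accumulation also protects cells.

If tolerance survives a verified block, report that the increase in WTA is dispensable. Pre-existing WTA is still present, so a dltD deletion, which removes D-alanylation, can give a different answer.

These starting doses have support from only one strain background and incubation time. Repeat the validation whenever you change the isolate or medium.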